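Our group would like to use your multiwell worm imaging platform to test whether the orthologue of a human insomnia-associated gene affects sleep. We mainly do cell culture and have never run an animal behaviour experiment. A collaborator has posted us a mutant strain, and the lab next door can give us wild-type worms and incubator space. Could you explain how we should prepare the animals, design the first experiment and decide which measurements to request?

I'd start by comparing mutant and wild type during L4 lethargus, the two to three hours of sleep before the final moult, because it is predictable and needs no trigger. Allow about a month, and ask your neighbours to teach you picking and staging.

1. Check the strains. Ask your collaborator for the allele, its outcrossing history and its parental wild type, which is a better control than the one next door. Confirm the genotype and freeze stocks.
2. Standardise growth. Keep both at 20°C on NGM agar with OP50 bacteria, unstarved and uncontaminated for three generations. Like passage history in cells, culture history affects the result.
3. Synchronise the animals. Let ten adults lay eggs for two hours, then remove them. About 48 hours later, start checking for L4s, recognisable by a pale crescent midway along the body. Go by stage, as the mutant may grow more slowly.
4. Run a wild-type pilot. Gently load one worm per well with a thin, even layer of food, and record for 12 to 16 hours at 20°C, with a frame every 5 to 10 seconds for totals, or every 2 seconds to resolve bouts. Most should show one clear block of quiescence.
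5. Run the comparison. Aim for 30 to 40 animals per genotype across at least three nights, mixing genotypes on every plate and coding their identities. Include aptf-1 mutants, available from the Caenorhabditis Genetics Center, as a control that barely sleeps. Agree beforehand to exclude escapes, dry wells and incomplete lethargus.

Request total lethargus quiescence as your primary measure, plus lethargus duration, fraction quiescent, bout number and length, and individual traces. Ask whether sleep bouts lengthen after longer motion bouts, as this can fail even with normal totals. Also get waking activity, because a sluggish worm can be scored as sleepy. Include night as a factor in the analysis.

If you see a difference, confirm it with a second allele or rescue, and test responses to light or vibration to assess arousal. If you don't, make sure the mutant has been outcrossed to your wild type, since background variants can hide a deficit. Check both strains and any crossing males by PCR for fln-2(ot611), a suspected masking variant in one sleep mutant that may not matter in yours. Then try stress-induced sleep in young adults after heat or UV, which relies on partly different genes.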